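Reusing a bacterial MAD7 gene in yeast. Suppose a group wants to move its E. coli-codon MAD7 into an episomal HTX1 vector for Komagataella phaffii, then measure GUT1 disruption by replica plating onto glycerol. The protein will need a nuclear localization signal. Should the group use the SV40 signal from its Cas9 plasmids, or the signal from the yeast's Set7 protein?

Choose Set7, and place it on the C-terminus. Success with Cas9 makes SV40 look safe, yet in this system Set7 gives better GUT1 editing with E. coli-codon MAD7, as it does with human-codon versions. The coding sequence also matters, so confirm the choice with your own gene. Transform 100 ng of each tagged version with the same proven guide, and score about 40 random colonies each for poor growth on glycerol but normal growth on YPD. If mutants remain too scarce, move to an exact copy of a human-codon sequence that edits well with Set7.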